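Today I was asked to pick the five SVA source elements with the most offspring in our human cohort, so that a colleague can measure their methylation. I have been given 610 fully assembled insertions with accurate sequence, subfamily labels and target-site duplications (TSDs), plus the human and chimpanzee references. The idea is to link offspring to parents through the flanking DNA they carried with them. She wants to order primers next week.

Most people would start by mapping 3′ extra sequences of at least 30 bp and tallying unique hits. That could give me the wrong five. A prolific source may already have offspring in the reference, making its flank map repeatedly. Another might pass on only its own TSD, as little as about 9 bp, and score zero.

So I will keep extra sequence of any length, ignoring poly(A) and isolated tail substitutions. Where there are several hits, I will eliminate probable copies, meaning those followed by poly(A) or bracketed with an SVA by one TSD pair. The remaining origin should usually be in chimpanzee. I will seek an upstream SVA in the references and our cohort, and confirm that its TSD appears in the segment.

Short segments need whole-insertion alignments to parents with matching subfamily and variants. I will credit a parent only when the bases match right after its tail, starting at its TSD.

I don't know how often those matches are false, so I will try unrelated flanks and rank with and without short calls. Either ranking covers only traceable offspring.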